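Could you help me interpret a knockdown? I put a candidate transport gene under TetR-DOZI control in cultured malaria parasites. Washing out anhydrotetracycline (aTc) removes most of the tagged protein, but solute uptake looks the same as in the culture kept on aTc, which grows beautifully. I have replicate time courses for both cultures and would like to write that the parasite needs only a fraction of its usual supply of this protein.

That claim needs the unmodified parent. Incomplete rescue by aTc, tagging or selection can impair transport despite healthy growth, and a defect shared by both cultures cancels when you compare them.

Measure initial uptake per cell in stage-matched parent and knockdown, each with and without aTc. First divide knockdown +aTc by parent +aTc, then divide knockdown −aTc by parent −aTc, giving confidence intervals. Values near one support normal transport after depletion. If both are similarly low, write that the line was already impaired and that withdrawal had no further detectable effect.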